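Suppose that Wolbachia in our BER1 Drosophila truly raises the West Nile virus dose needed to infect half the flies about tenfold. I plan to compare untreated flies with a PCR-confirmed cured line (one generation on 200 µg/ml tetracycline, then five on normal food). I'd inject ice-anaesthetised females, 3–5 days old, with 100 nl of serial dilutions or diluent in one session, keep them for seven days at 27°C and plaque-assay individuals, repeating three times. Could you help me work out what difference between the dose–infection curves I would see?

I start by asking whether the cured flies differ in anything besides Wolbachia. Tetracycline also inhibits mitochondrial translation and disturbs gut bacteria, either of which might alter susceptibility. However, five generations on normal food leave no meaningful drug and ample time for mitochondrial recovery. The gut community could remain different, but injection bypasses the gut. To rival the symbiont, a lingering effect would need to shift the infectious dose severalfold, and I think that is unlikely here.

Next I go through the handling. Ice causes a brief cold stress, the needle triggers wound responses, and 100 nl is a sizeable addition to a fly's haemolymph. Both lines get the same treatment, though, and the diluent injections will reveal mortality from the procedure or buffer. A brief chill won't clear Wolbachia, and a week at 27°C is well short of the sustained heat used to cure flies. Virus could lose some titre during the session, but with chilled dilutions and alternating lines, that should move both curves together.

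Lastly, I wonder whether the plaque assay could count leftover inoculum as infection. After seven days at 27°C, little should remain infectious compared with the yield from a replicating infection, especially at the doses near the midpoints. Protected flies may have lower titres, but only those near the detection limit would be misclassified, so I expect little distortion.

I would therefore expect two rising sigmoid curves against log dose, with the untreated BER1 curve about one log10 unit to the right of the cured curve. If the cured ID50 were 10 PFU, for example, the untreated ID50 would be about 100 PFU. Under a simple single-hit model, a dose infecting 50% of cured flies would infect roughly 7% of untreated flies, and one infecting 50% of untreated flies would infect nearly all cured flies. The curves should converge at very low and saturating doses, so the dilutions need to bracket both midpoints.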